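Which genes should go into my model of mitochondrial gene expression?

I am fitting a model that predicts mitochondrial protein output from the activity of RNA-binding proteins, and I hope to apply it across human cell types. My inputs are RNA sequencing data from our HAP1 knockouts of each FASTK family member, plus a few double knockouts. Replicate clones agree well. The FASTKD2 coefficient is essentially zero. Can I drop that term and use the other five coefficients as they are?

Data like yours arise by comparing edited clones with their parent, so each coefficient reflects the loss of whatever that parent was making. A zero can mean that a protein was unnecessary or that it was never there. HAP1 can lack FASTKD2 mRNA and protein while expressing the other five members. In that case, your other coefficients would also describe cells without FASTKD2. Clones and rescues all inherit the condition, so their agreement cannot exclude it.

This is not seen in every laboratory, so check your stock before dropping anything.

1. Have the actual parent tested for all six members by RT-PCR and western blot. Ask for total lysate, enriched mitochondria, a mitochondrial loading control and an expressing reference line, such as 143B for FASTKD2. This matters more than any refitting.

2. If FASTKD2 is undetectable while the reference is positive, mark its coefficient as not estimable. Obtain it from an expressing line, or compare added FASTKD2 with empty vector.

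3. Label the remaining coefficients with that background, and infer compensation only among expressed members. To estimate each loss alone, restore FASTKD2 in parent and knockouts. Smaller effects would point to compensation. The size of any bias is unknown, so there is no correction factor to apply.

4. Remeasure the family and associated enzymes in the clones, allowing for movement in either direction, and see whether rescue resets them. A FASTKD5 coefficient can include the effects of reduced FASTKD3, MRPP1 and ELAC2.

5. Fit singles and doubles per transcript, keeping precursors separate from mature RNA. FASTKD4 and FASTKD5 can cooperate in ND5-CYTB processing, whereas FASTKD3 and FASTKD4 can push ND3 in opposite directions.

6. Measure translation, since protein output is what you want to predict. ND5 synthesis can stay normal with barely detectable mature mRNA.

If all six are present and untargeted members are unchanged, treat your coefficients as ordinary knockout effects in this line.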